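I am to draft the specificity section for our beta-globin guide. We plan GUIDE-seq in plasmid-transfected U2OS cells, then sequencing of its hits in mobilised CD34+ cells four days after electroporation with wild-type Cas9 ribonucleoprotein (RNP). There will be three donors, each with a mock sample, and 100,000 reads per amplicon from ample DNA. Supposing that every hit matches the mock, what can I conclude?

Most readers would ask whether we had sequenced deeply enough, but that coverage, with paired mocks, is reasonable for seeing a few tenths of a percent. I am less sure about where we will have looked, since one system draws up the list and another is judged by it.

Whenever a stand-in chooses what gets measured, the follow-up can remove its false alarms but can never recover its omissions. A negative result then clears the whole system only if the stand-in reveals everything that the real thing would do.

It is tempting to believe that of U2OS, because sustained plasmid expression generally causes more stray editing than RNP. But more editing overall needn't mean more at every site. Tag capture can miss infrequent breaks, and sites can change rank between systems, possibly through differences in chromatin, repair and delivery. I don't know how often that matters, as the evidence is thin, but it would make our guide look cleaner than it is.

So I could write only that these sites had no indels above our detection limit, and that others might. Every GUIDE-seq hit can be negative in primary cells while sites found only by prediction are measurably edited. To say more, I need a genome-wide COSMID search, allowing up to three mismatches in the 19 PAM-proximal bases. I will merge its list with the GUIDE-seq hits, keeping even the sites that are negative in U2OS, and deep-sequence them all in the three donors and their mocks, using our intended nuclease, dose and delivery.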